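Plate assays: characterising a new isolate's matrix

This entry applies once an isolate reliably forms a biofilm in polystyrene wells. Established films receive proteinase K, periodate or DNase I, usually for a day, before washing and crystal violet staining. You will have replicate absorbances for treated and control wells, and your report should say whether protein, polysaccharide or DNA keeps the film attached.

A hasty report calls darker protease wells extra growth or a pipetting error. Yet protease and periodate can both increase staining, possibly by leaving a loosened, still attached layer that takes up more dye. That explanation is unproven, and many strains simply disperse, so work through these steps.

1. Allow for a rise, a fall or no change, and always include DNase. Extracellular DNA may be the scaffold even in a two-day-old lactic acid bacterial film, and salty spent medium does not necessarily stop the enzyme.

2. Extract density-matched biofilm and planktonic cells with cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, whose digestion may release nothing.

3. Run a time course and stain spare wells at dosing. If the film is still accumulating, a long treatment measures development as well as removal.

4. Give each control the reagent's complete buffer, and prepare cell-free blanks. Additives matter because SDS, for example, can bind crystal violet.

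5. Photograph wells before dissolving the dye, since wider coverage can reveal rearrangement.

6. Calculate R = (treated absorbance − its blank)/(buffer control absorbance − its blank), and use a two-sided test. A value below one supports a role in retaining or building biomass. A value near one is inconclusive until the reagent is shown to work in that medium. A value above one proves neither growth nor absence of the target.

7. Check every increase by attached cell counts or confocal biovolume. Extra stain without extra biomass points to altered dye binding, whereas extra biomass points to growth or better retention during washing.

Report the strain and dosing schedule, because addition at inoculation or brief treatment of washed films may give another pattern.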